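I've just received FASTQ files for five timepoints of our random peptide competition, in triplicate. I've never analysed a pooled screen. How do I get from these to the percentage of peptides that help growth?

Count each peptide in every sample, then estimate how its frequency changes over time.

- Check quality with FastQC, trim the constant flanks with cutadapt, and merge sequencing errors into their parent inserts.
- Build a count table and keep inserts averaging about 50 starting reads, including those that later vanish.
- Fit time as a numeric variable in DESeq2, including replicate in the design, and check that replicates agree.
- Normalise to empty vector or other neutral controls, because harmless peptides rise when harmful ones drop out.
- Cluster near-identical peptides into families, unless they're short enough to match by chance, since one clone's mutants can skew the percentage. Keep each family's member with the smallest standard error.
- Divide the number of families with positive slopes at a 5% false discovery rate by the number tested.

Without neutral controls, you can only report the percentage beating the pool average. Either way, it covers only detectable families, weak effects will be missed, and a few hits should be recloned and retested.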